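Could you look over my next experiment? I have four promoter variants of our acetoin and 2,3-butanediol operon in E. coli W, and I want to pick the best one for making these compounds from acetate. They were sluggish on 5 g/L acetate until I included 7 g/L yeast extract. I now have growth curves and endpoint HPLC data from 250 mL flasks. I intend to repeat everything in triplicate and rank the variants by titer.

Replace the yeast extract with one starting dose of 0.88 g/L aspartate plus vitamins before ranking anything. Otherwise you may select the promoter that best converts extract. Subtracting acetate-free blanks in your present medium could leave almost nothing to rank.

1. Prepare strongly buffered mineral medium with trace metals, the aspartate and 5 g/L acetate. Per liter, add 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate.

2. Try your constructs in an ldhA adhE double knockout alongside the parent. These deletions can help even with ample oxygen.

3. Start washed cells at OD600 0.5 and 30°C, giving every variant a partner flask without acetate.

4. Find the least aspartate that maintains net output, testing zero too, since the requirement depends on the strain. A doubled dose should increase only the background.

5. Rank by combined acetoin and butanediol minus the partner flask's total. Divide that difference by acetate consumed for yield.

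Calibrate your HPLC for net titers around 0.25 g/L.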